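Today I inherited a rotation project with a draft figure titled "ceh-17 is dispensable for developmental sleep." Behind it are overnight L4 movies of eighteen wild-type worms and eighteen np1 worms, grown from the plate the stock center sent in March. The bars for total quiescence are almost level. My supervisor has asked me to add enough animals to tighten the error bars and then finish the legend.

Tighter error bars will not justify that title. The March plate is a strain that carries fln-2(ot611) as well as np1, and its background masks the sleep loss. Extra worms would all inherit the same mask, so my time is better spent on crosses.

I will start with allele-specific PCR for ot611 on the mutant, the control and our males, since carrier males could bring it straight back. After backcrossing to clean wild type, I will confirm both loci and record the new line alongside the two original strains. If quiescence drops only in the new line, I have evidence of a modifier, though not proof that it is fln-2. Rescue with wild-type ceh-17 would help tie the drop to the gene.

While the crosses grow, I will split the old movies into bouts and ask whether longer movement predicts longer sleep immediately afterward. The test is the genotype-by-motion-duration interaction, with bouts nested within worms. Even the uncrossed stock is defective in this respect, which the bars cannot show.

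Until then, the title becomes "Total quiescence is similar in the np1 stock and wild type."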